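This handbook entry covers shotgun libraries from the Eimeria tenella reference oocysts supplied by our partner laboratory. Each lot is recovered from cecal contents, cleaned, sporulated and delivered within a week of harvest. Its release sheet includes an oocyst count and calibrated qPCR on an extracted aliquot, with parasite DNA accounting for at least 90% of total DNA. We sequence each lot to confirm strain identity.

Young oocyst preparations can be dominated by host and bacterial DNA. Those need about five weeks in dichromate at room temperature, well beyond sporulation, which can lift nuclear coverage dozens of times at no meaningful organellar cost, probably through contaminant decay. These lots are already shown to be nearly pure, so extract them on arrival.

1. Match the tube to its release sheet, because the purity measurement applies only to that lot.
2. Wash off the storage solution so that it does not carry into the extraction.
3. Beat with 0.5 mm glass beads, initially for three 30-second bursts, because the walls resist ordinary lysis. Then purify the DNA.
4. Record the yield against 0.5 µg per million sporulated oocysts to judge recovery.
5. Calculate the reads needed as target depth × 53 Mb ÷ (trimmed read length × nuclear mapping fraction). Take the fraction from a shallow run, since some parasite reads are organellar or fail to align.
6. Review the mapping rate and classify unmapped reads to catch anything introduced during handling.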